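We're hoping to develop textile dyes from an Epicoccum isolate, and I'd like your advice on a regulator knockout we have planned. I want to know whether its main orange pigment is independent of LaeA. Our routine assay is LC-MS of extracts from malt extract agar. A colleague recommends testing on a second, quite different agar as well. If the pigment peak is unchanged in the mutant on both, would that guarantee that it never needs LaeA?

First find two contrasting media on which the parent actually makes the pigment, and compare the strains on both. A second agar on which neither strain makes it tells you nothing about its loss.

As for a guarantee, no. Two unchanged results support independence on those two media, and a third could still differ. Your colleague's suggestion is nevertheless the right default, because with one medium you could miss a dependence for the sake of a few plates and injections. In laboratory Aspergillus niger lacking LaeA, yeast extract sucrose agar hides losses that show on Czapek yeast autolysate agar. The cause is unknown. Treat this as a possibility in Epicoccum, and don't assume that the same agar will be the revealing one.

1. Grow the parent on malt extract agar and a few candidates with different carbon and nitrogen sources. Choose a contrasting one that gives a readily measurable pigment peak. It need not give the highest yield.
2. Grow parent and mutant side by side, in triplicate, on both. Seven days at 25 °C in darkness is a starting point, provided that your isolate makes pigment that way.
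3. Measure the agar pH at harvest, and remove three plugs of about 0.6 cm² per plate.
4. Extract with ethyl acetate, dichloromethane and methanol, dry, and take up in methanol for LC-MS. Check that this recovers your pigment.
5. Work out the mutant-to-parent peak ratio for each medium, watching for a rise as well as a fall.
6. If the ratios agree, use the handier agar for later work. If they disagree, keep both.
7. Should the strains differ in pH, repeat on buffered medium before claiming direct regulation.

If either medium shows a clear, replicated loss that complementation restores, report dependence on that medium. If neither shows a change, write that the pigment is independent of LaeA on those two media, and go no further.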